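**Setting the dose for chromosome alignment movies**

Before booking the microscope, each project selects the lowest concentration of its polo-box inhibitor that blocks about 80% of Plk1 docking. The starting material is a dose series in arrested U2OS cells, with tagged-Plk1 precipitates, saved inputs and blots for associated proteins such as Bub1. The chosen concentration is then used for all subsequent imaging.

1. **Base the dose on self-primed phospho-PBIP1/CENP-U.** Bub1 can fall by around half without displacement, probably through reduced Cdk1 priming, so relying on it risks underdosing.
2. **Find where its background-corrected signal per bait reaches 20% of vehicle.** This indicates 80% inhibition only if input phospho-PBIP1 holds steady.
3. **Confirm that a verified inhibitor-resistant bait retains PBIP1 at that dose.** Loss there signals indirect or off-target action.
4. **Examine Bub1 on that bait too.** Results conflict between laboratories, so your cells may behave differently.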